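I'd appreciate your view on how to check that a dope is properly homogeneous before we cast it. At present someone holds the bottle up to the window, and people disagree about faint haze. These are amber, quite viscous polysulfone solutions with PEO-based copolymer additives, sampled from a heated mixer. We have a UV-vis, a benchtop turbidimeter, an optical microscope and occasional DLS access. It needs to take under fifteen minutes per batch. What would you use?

I'd use the turbidimeter, with the sample at a fixed temperature. It picks up faint haze well and gives a number nobody can argue with. An infrared model (860 nm) is best because the amber color barely affects it. If yours uses white light, compare only against dope of similar color.

Temperature matters because polysulfone dopes with PEO-based additives can cloud on heating or cooling, so a sample straight from the mixer may not represent what you cast. Pour it gently down the wall of a clean, dry glass cell, cap it and bring it to casting temperature in a water bath for about ten minutes. Check once with a probe in a spare sample that this is long enough. Wipe the cell and take three readings, rotating it between them. If the value is still drifting, hold the batch and reread later, as clearing can take hours.

Bubbles will be your main false alarm, so sample after degassing or spin for two or three minutes in a centrifuge. Keep the spin gentle, since it can also remove the droplets you are looking for.

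To set a limit, measure five to ten batches that cast well, and start with their mean plus three standard deviations for each recipe. Confirm that a deliberately hazy sample fails.

Use the microscope for failed or borderline readings. Put a drop under a coverslip immediately, before humidity clouds it, and look at 100 to 200 times. Bubbles have thick dark rims, separated droplets are fainter, and undissolved polymer is irregular. Also draw a quick film on glass for every batch, because transparent gel specks show up there but barely scatter.

The UV-vis is the better choice if samples are small or you have a thermostatted holder. Read at 700 to 800 nm against solvent in a capped 1 cm glass cuvette. I'd skip DLS, which is hard to interpret in concentrated, viscous solutions.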